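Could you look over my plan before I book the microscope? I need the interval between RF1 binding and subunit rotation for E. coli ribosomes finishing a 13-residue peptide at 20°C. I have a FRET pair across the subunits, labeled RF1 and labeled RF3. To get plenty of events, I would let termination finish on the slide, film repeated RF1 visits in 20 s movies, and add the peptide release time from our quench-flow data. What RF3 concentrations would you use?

Start filming before RF1 arrives, while the ribosomes still hold peptidyl-tRNA, and time rotation from the very first binding. A newly terminating ribosome acts as if rotation were locked until a slow activation has occurred. Your preincubation would let that happen off camera, and later visits skip it. Hydrolysis and peptide departure total only about 0.5 s, so adding them cannot restore the missing time. For your peptide, expect about 15 s even at saturating RF3. Very short peptides take about 30 s.

Then work through the following.

1. Lengthen the movies to about six minutes, at 10 frames per second to catch the brief steps after rotation. Aim for dyes lasting around 300 s. If their lifetime only equals the mean wait, you lose half the events and halve the apparent mean.
2. Regulate the temperature at the sample. Activation speeds up nearly fortyfold between 20°C and 30°C.
3. Leave ribosome recycling factor out of one run, and sort the dwells into first and subsequent bindings.
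4. Vary RF3 from zero to saturation and fit the means to τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). The activation rate is ka, the RF3 dissociation constant is K, and rotation proceeds at k0 without RF3 and k3 with it. Remove 1/ka for subsequent bindings.
5. Determine k3 separately from the labeled RF3 arrival that leads to rotation, ignoring earlier fruitless visits. Expect about 3 per second. Subtracting 1/k3 from the plateau gives the activation time.
6. Confirm that RF1 leaves after rotation at about 0.8 to 1 per second in both classes, and use your quench-flow data to rule out slow chemistry.
7. Run a bulk reaction with excess termination complexes and saturating RF3. Active RF1 divided by the initial release rate should roughly equal your plateau.

That last check matters because the delay's physical cause is unknown, and the figures rest on short peptides and a single stop codon.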